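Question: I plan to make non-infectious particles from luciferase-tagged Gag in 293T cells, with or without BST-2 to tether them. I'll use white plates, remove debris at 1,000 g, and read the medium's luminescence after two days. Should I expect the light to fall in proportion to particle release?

Best answer: Your reporter can shine wherever it ends up. When several sources feed one signal, the named one gets too much credit, and the excess can differ between samples. Drug loss from liver microsome incubations similarly includes non-metabolic loss, which varies between preparations for unknown reasons.

I'd suspect that luciferase outside particles will make the light fall less than release does. In p24 assays, a 5–8-fold drop in medium can conceal roughly 20–40-fold in pellets, probably because the remaining antigen is mostly free. Other labs' results are mixed, so treat your ratio as a likely lower bound and check.

Spin both media at 23,000 g for three hours. Read input, pellet and supernatant in matched buffer, verify recovery, and compare pellets if the pelletable shares differ.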